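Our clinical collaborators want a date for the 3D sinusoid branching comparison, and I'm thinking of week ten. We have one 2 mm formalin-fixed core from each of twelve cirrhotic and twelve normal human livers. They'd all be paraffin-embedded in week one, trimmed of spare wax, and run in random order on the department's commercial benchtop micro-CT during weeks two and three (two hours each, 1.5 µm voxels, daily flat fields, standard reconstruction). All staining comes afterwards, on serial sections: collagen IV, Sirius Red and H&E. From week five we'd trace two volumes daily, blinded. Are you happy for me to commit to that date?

Twenty-four scans at two hours each take 48 hours, which fits into two weeks. Tracing two volumes daily takes twelve working days and ends in week seven. Random order and blinding address drift and observer bias, while flat fields correct detector nonuniformity. Sinusoids roughly 5 to 10 µm wide span several 1.5 µm voxels, so sampling is plausible, though marginal where they narrow.

All of that could hold and still yield twenty-four untraceable volumes. Tracing requires the lumen to look different from the surrounding hepatocyte plates. After embedding, wax both fills the lumens and infiltrates the cells, and because all staining comes later, the scanner must distinguish two light-element materials with similar X-ray attenuation. Core outlines and large vessels may appear while sinusoids disappear into noise, although results with unstained tissue in paraffin differ between laboratories, and some resolve cellular detail. Phase contrast can reveal unstained structure, but a benchtop instrument with standard reconstruction cannot be assumed to supply enough in two hours.

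Branching is especially sensitive to poor contrast, since a faint segment becomes a break and a faint wall becomes a false junction. Narrowed, collagen-lined sinusoids in cirrhosis may suffer more, creating a group difference that blinding cannot remove. The later sections would show the vessels, but reconstructing networks from them is a much larger job than the schedule allows. The problem might also go unrecognized until week five, when every irreplaceable core is in wax and possibly already cut.

Week ten should therefore not be promised yet. Before the study cores are embedded, spare fixed liver, ideally including cirrhotic tissue, should be embedded, scanned and traced exactly as planned, with a matching section to confirm that the traced spaces are sinusoids. If branches can be followed reliably at about half a day per volume, the plan stands and the date can be given, with the spare weeks absorbing the pilot. If they cannot, the cores need a contrast agent such as phosphotungstic acid before embedding, and the date should wait until that preparation gives traceable sinusoids and acceptable histology in spare tissue.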